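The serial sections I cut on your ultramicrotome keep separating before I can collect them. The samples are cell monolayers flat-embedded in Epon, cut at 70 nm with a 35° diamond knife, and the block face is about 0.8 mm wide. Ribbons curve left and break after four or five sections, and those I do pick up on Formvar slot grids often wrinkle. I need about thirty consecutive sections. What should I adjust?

Retrim the block first. A curved ribbon usually means the leading and trailing edges aren't parallel, and ragged edges keep sections from sticking together, so this may cure both faults.

1. Make the face smaller, about 0.4 to 0.5 mm wide and 0.1 mm or less along the cutting direction if your cells allow. Thirty sections must be about 0.06 mm each to fit a 2 mm slot as one ribbon. Use a diamond trimmer or fresh glass knife for smooth, parallel edges, as razor cuts are often too rough.
2. Align the lower edge parallel to the knife. If the ribbon still curves, the face is shorter on the inside of the curve, so trim a little from the taller side.
3. If straight ribbons still break, dab contact cement diluted in xylene on the leading side of the block, keeping it off the face. Let it dry for at least 15 minutes.
4. Start at 0.8 to 1 mm/s with the knife's specified clearance angle, usually 6°. Keep the water level with the edge or slightly concave, exclude draughts and cut without pausing. Use an ioniser if sections jump or cling to the block.
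5. Look for wrinkles while the sections are still floating. If they are compressed, relax them with a heat pen or chloroform vapour held briefly above the boat. If they wrinkle only on pickup, the film is probably slack or hydrophobic, so use taut, freshly glow-discharged Formvar.
6. Submerge the grid, guide one end of the ribbon to it with an eyelash, and lift slowly at an angle. Wick from the rim and let it dry undisturbed.

If pickup remains troublesome, lift the ribbon in the water drop of an uncoated slot grid and lower that onto a coated one. Three ribbons of ten on numbered grids are also perfectly usable. Practise on blank resin first, because an en face monolayer starts in the very first sections.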